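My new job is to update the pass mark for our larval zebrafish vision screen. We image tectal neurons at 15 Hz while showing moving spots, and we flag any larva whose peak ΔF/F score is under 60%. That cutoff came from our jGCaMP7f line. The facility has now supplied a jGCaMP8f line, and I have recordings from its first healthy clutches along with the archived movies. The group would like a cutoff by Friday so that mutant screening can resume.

A recorded peak depends on the sensor's kinetics, the firing pattern and the frame interval together. My frames are 67 ms apart, so a fast transient can fade considerably before I sample it.

I cannot assume that jGCaMP8f's stronger single-spike signal makes 60% a safe cutoff. In mouse cortex viewing gratings at 30 Hz, it yields around 0.4 times the jGCaMP7f peak. That warns me that healthy larvae might fail, but fish, spots and 15 Hz need their own measurement.

I will run the archived and new movies through identical processing, with equal trial counts, selecting cells by ANOVA at P < 0.01 for an evoked increase. The ratio of typical scores will show how far the scale has shifted. The cutoff itself will come from the lower tail of per-larva scores in healthy jGCaMP8f fish.

I will also record a strip near 120 Hz and keep every eighth frame, comparing both stimulus and blank peaks. Faster scanning may recover only part of any loss, since reduced build-up probably contributes too.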